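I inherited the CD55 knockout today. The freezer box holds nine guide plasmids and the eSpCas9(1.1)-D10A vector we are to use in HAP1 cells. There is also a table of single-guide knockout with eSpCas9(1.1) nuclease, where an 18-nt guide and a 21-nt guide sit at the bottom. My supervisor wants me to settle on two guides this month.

The natural first move is to pair the top scorers. But I will be nicking, and a feeble nuclease guide, whether long or short, might belong to my best nickase pair. I cannot tell without trying, so all nine stay.

I will map the opposite-strand, PAM-out pairs up to around 100 bp apart and transfect each with our D10A vector three separate times. I will compare (day 10 knockout fraction − background) / day 3 transfected fraction, and retire a guide only if it clearly loses with every partner.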